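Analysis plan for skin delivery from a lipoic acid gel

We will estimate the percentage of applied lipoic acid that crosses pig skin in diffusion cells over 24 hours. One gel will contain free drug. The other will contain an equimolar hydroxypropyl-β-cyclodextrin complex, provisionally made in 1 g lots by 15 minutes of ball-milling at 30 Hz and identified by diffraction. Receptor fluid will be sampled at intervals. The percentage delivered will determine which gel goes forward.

Each percentage arises from a measured amount in the receptor divided by an applied amount inferred from powder weight. With the provisional process, that inference is unsafe. The milled powder can lack about a third of its drug yet give the weak diffraction expected of a complex. Delivery would be understated, and we could reject the better gel. It remains undetermined whether such losses reflect breakdown or retention in the jar.

We will therefore substitute spray-drying, which leaves drug content essentially intact. Each 0.87 g of cyclodextrin will be dissolved in 50 mL of water, and 0.13 g of lipoic acid dissolved in it at 40 °C. Drying will use a 120 °C inlet, a feed near 4.4 mL/min and a 54 °C outlet target. Powder will be stored away from light.

Before gel preparation, replicate portions in 1:1 methanol and water will undergo C8 HPLC at 215 nm. Values well above nominal will be investigated. The denominator will be the powder mass applied in the gel multiplied by its assayed drug fraction, and we will select the gel on that basis.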